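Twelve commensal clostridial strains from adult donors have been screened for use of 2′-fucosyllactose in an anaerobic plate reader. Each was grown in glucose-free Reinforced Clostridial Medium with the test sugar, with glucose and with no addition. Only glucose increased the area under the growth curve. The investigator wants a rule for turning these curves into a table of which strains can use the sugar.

Begin with what produces a curve. Basal nutrients support some growth, so the sugar's contribution in medium m is the difference in areas:

D(m) = area with sugar in m − area without sugar in m.

A positive D requires that the strain has the machinery, operates it in m, and gains biomass. A zero cannot tell us which requirement failed. Replication only measures that zero more precisely, and glucose bypasses the machinery.

We must therefore vary m. Run yeast-Casitone alongside the original broth for 48 hours, with separate controls, because clostridia can consume the sugar there despite appearing negative in Reinforced Clostridial Medium. How widely this holds is unknown.

Since consumption need not add biomass, we also measure loss:

L(m) = 1 − (sugar left in culture ÷ sugar in uninoculated m).

Use follows when, in any medium, L exceeds replicate noise together with D or extra fermentation acids. Intact sugar across media, while a known user consumes it, means "use not detected". The present curves mean "undetermined".

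Finally, enzyme and sugar must meet. A GH95 fucosidase gene therefore justifies further media mainly when secretion is predicted or a fucosyllactose transporter is present, so check both.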